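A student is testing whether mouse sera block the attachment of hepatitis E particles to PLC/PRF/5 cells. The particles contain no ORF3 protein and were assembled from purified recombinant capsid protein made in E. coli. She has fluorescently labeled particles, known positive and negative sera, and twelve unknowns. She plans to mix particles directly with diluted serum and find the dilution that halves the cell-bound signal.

1. What follows from the particles being assembled from purified protein?

They have no envelope, so their capsid surface is accessible. Shielding arises when particles acquire a membrane while leaving a producer cell. PLC/PRF/5 cells supply that membrane even to ORF3-null virus, which is why their supernatants need 1% sodium deoxycholate for 2 hours at 37°C and then ultrafiltration. The absence of ORF3 alone would prove nothing, but these particles never passed through that export route.

2. Does using PLC/PRF/5 cells here create a need for detergent?

It does not, because they serve only as the attachment target. Envelopment depends on how a particle was made. The student should mix her particles directly with serum, as planned.

3. How should she obtain the titers?

She should incubate a fixed amount of particles with serial serum dilutions, including both controls, then add the mixtures to cells, wash and read fluorescence. After subtracting background, she reports the reciprocal dilution giving half the negative-serum signal. If the controls behave, a flat curve means no detectable attachment-blocking activity.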